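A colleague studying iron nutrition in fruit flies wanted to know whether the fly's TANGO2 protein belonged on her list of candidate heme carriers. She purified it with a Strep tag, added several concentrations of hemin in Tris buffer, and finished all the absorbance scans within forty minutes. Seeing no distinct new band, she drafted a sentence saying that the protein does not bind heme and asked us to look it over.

The sentence goes beyond her data, because every tube shared a short incubation and lacked reductant. A protein of this family may take longer than four hours to develop a Soret band with ferric hemin. DTT can shorten that wait and increase the signal. She should vary those two conditions first.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, containing 150 mM NaCl. Her Strep tag is suitable, whereas a His-tag could coordinate heme.
2. Split the solution and add 5 mM fresh DTT to half. Give both halves 10 µM hemin from a new DMSO stock.
3. Start protein-only and hemin-only controls for each half simultaneously, because DTT can degrade heme in air.
4. Hold all tubes at 20 °C away from light. Read 300–600 nm at the start, after 30 minutes, and every hour through six hours.
5. Subtract both buffer-corrected controls from each mixture. If a band rises near 412 nm, note when it levels off.
6. Incubate separate tubes of protein with 0–30 µM hemin for that long under the better condition. Saturation around 10 µM suggests one heme per protein.
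7. Obtain an apparent Kd from ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with total protein P, total heme H, and S = P + H + Kd.
8. Verify a positive using an identically incubated nonbinding protein and tryptophan quenching corrected for heme absorbance.

The fly protein may run on a different schedule, since the timing evidence is mainly bacterial. DTT might also act by reducing cysteines or coordinating iron. If it fails, or oxidation state matters, she should try sodium dithionite anaerobically. Even clear binding would not demonstrate heme transport in flies.

For now, she can write that no Soret peak appeared within forty minutes without reductant, and that slow or reductant-dependent binding remains untested.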